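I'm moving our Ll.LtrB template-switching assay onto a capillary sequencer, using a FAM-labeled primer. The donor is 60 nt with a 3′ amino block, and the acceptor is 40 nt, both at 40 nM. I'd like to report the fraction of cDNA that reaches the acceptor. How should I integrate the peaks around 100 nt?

A quick integration could count cDNAs that contain no acceptor. This enzyme also jumps onto other donor molecules despite the amino block, giving products of about the same length. Sequenced clones confirm these exist, in proportions still undetermined.

Run primed donor and enzyme with and without acceptor in the same batch, and integrate 90–110 nt in both traces. If the acceptor-free signal is negligible, use your peak areas. If it is appreciable, clone and sequence that size fraction from the complete reaction, or report its area as an upper bound.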